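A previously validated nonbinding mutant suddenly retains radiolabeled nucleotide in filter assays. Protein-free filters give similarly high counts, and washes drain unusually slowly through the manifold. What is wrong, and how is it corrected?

The likeliest problem is poor washing, caused by weak vacuum or a blocked manifold, which leaves free radiolabel in the filters. Since protein-free filters count just as high, there is no evidence that the mutant has regained binding.

Time buffer through a fresh, wetted filter at several positions to locate the fault:

- If every position is slow, check for a full trap, wet inline filter, kinked tubing or leaking gasket. Empty or replace parts as needed, close unused ports, and try another vacuum source.
- If only some are slow, the supports or outlets are probably clogged. Soak them in decontamination detergent and rinse well, treating the liquid as radioactive waste.
- If the vacuum and supports are sound, check the membrane type and lot, and look for stacked filters or separator papers. The usual choice is 0.45 µm nitrocellulose, presoaked in binding buffer.
- If fresh buffer runs well but assay solutions don't, suspect precipitate, such as magnesium phosphate. Remake and filter the buffers.

Once 1 mL clears within a few seconds, test protein-free filters with three immediate 1 mL washes of cold buffer. Blanks should return to their historical level, usually below about 1% of input. If they stay high despite good flow, try fresh radiolabel.

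Then rerun blank, wild type and mutant together. Discard the affected measurements, because slow washing also lets real complexes dissociate, which background subtraction cannot correct.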